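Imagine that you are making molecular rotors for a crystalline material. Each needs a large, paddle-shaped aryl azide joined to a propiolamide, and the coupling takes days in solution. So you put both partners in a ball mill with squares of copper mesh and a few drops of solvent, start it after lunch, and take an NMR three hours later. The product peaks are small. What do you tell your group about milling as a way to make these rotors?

If you tell them that mesh doesn't work, you may be discarding a route capable of several times that yield. You have only tested it briefly and without sodium ascorbate.

Now, why would anyone add a reductant to copper metal? The catalyst is copper(I), so surely we need oxidation. That reasoning is exactly why people leave it out. But real copper carries surface oxides, and ascorbate may release copper(I) from them and keep it reduced. The mechanism is unproven. The practical point is that one equivalent can about triple the early yield of a crowded triazole. These couplings are also slow, so give them six to eight hours.

First establish that your azide tolerates heat and impact and contains no sodium azide, an explosion hazard with copper or dichloromethane. Then mill at 30 hertz, with and without ascorbate. Take NMR measurements against an internal standard at three, six and eight hours, and keep going while conversion rises. Look for etched copper, too. The evidence covers few molecules, so let that comparison decide for your rotors.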